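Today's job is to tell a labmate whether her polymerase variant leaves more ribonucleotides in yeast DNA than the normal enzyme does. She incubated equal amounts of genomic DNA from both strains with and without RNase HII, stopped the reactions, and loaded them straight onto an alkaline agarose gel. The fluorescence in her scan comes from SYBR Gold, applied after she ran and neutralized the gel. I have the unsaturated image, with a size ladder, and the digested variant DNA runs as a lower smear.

Dye-dUTP stocks can contain fluorescent impurities that migrate alongside genomic DNA and get mistaken for incorporated label. That is why reactions labeled by a polymerase with CF680R-dUTP or Atto680-dUTP go through a P30 column before loading. Her signal, though, comes from staining the finished gel. No fluorescent nucleotide went into those tubes, and the readout is fragment length. Loading directly was fine, and I can analyze the scan as it stands.

I will draw lane profiles, subtract the local gel background, and use the ladder to convert position to length. Stain intensity roughly follows DNA mass, so the number-average length is the sum of the intensities divided by the sum of each intensity over its fragment length.

For each strain, the added breaks per nucleotide are approximately 1/(mean length with RNase HII) − 1/(mean length of intact DNA). Alkali itself cuts at ribonucleotides, so her lanes without enzyme cannot stand in for intact DNA. I will therefore compare the strains directly, taking the difference between the reciprocal mean lengths of their digested lanes, provided the preparations were similarly intact.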